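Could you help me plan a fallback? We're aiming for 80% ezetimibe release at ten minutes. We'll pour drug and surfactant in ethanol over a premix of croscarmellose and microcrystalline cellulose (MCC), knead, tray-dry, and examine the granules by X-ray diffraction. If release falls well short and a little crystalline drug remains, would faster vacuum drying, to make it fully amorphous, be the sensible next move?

Your premix means that an ingredient meant to improve handling is there while the granules take shape. As solvent leaves, neighbouring solids can consolidate, and the body that they form may govern release more than the drug's own crystal state does.

The handling ingredient here is MCC. Ezetimibe dried with it can dissolve more slowly than a more crystalline dispersion that receives its MCC afterwards, and high solubility is no protection. Matrix-like aggregates may be responsible, although that is unproven. You could spend weeks removing the last crystals and still miss your target. The evidence across labs points both ways, with some formulations gaining speed from drying with MCC, so treat this as something to test.

Change the order of addition before changing the dryer. Knead your solution into about 2.5 parts croscarmellose per part of drug, with no MCC, dry at 40 °C for a day, and sieve to 0.3–0.85 mm. Then blend in enough dry MCC for a Carr's index near 20% or below, likely about ten parts. Early release can roughly double this way, even where extra surfactant fails. Check whether it does for you by running the new powder, a dry blend and your premix version together, with the two dispersions matched in composition and sieve fraction.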